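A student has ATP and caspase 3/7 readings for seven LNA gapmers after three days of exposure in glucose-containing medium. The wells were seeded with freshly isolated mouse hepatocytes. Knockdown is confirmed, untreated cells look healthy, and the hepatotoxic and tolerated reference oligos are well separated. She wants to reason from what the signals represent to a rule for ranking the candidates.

These signals arise as injured cells activate caspases, lose ATP and die. Each reading is background plus a cellular contribution, so the relative response is (treated − blank)/(untreated − blank).

That ratio can understate toxicity when glycolysis sustains cells with damaged mitochondria, as in glucose-fed hepatoma lines, which is the reason for dosing those in galactose. Her cells, however, are primary hepatocytes and already depend on oxidative phosphorylation. She should therefore keep her medium, calculate the ratios, and rank concentration-dependent responses against her references as usual.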